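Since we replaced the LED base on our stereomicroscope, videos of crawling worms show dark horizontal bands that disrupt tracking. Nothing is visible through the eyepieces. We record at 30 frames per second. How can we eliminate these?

The new LED is almost certainly flickering, most likely because its dimmer pulses it faster than your eye can see. A rolling shutter exposes the sensor rows at slightly different times, turning those pulses into bands. Try these in order:

1. Turn the base to full brightness, where many dimmers stop pulsing, and reduce the light with neutral density film under the plate. If the bands vanish, keep that arrangement.
2. If they persist, suspect ripple from the power supply. Set the exposure manually to 10 ms for 50 Hz mains or 8.33 ms for 60 Hz, or a multiple of that. You can stay at 30 frames per second.
3. If neither works, film a blank plate and adjust the exposure in small steps until the bands fade, which happens when it spans a whole number of pulses. Exposures of 20 to 30 ms also average out fast flicker and are usually fine for crawling worms.
4. Failing that, fit a flicker-free constant-current driver or use a DC backlight with analog dimming. A global shutter camera is a poorer fix, because whole frames can still flicker.

Before recording real data, lock the exposure and gain, then run a short clip through the tracker. Keep the background below saturation, since overexposure can hide remaining bands.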